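# Keep a self-reactive TCR that fires on unloaded dendritic cells

A T cell receptor (TCR) reporter specific for the self protein Ro60 can respond strongly to HLA-matched, monocyte-derived dendritic cells without added antigen. Anti-HLA-DR blocks this response. If you test natural processing by requiring a rise over unloaded cells, that baseline could make you discard a self-reactive TCR or wrongly call its epitope poorly processed.

The dendritic cells may display a peptide from their own Ro60, but this isn't established. The TCR could instead recognize another peptide or an unshared donor HLA-DR molecule. These steps apply either way.

1. Run monocytes or peripheral blood mononuclear cells (PBMCs) alongside dendritic cells, ideally from one HLA-matched donor. All three present Ro60 from immune complexes. Dendritic cells are most efficient, followed by monocytes. The weaker presenters may give lower baselines, so include unloaded wells for each.
2. Deliver Ro60 as immune complexes, which need far less antigen than free protein. Premix it with high-titer anti-Ro60 patient IgG for at least one hour, then dilute tenfold into cultures to 2 µg/mL protein and 20 µg/mL IgG. Start loading dendritic cells during their overnight maturation. As controls, use an unrelated immune complex and Ro60 with healthy IgG.
3. Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs, then measure the percentage of GFP-positive reporters.

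To check the baseline, add antibody against the restricting HLA (here HLA-DR) or its isotype, each at 10 µg/mL, to unloaded and loaded wells. Include reporter alone, cognate peptide and an irrelevant TCR. Troubleshoot if either negative control fires, peptide wells stay silent or the signal resists blockade. If unloaded wells are quiet, proceed normally. If their signal is high and blockable, use quieter presenters. Blockade shows that the signal requires HLA-DR, but identifies neither the peptide nor its source.

This effect is known for a DRB1*15:01-restricted Ro60 TCR in Jurkat NFAT-GFP cells on cultured human dendritic cells. Its frequency isn't established, nor is its reach to other autoantigens, tissue dendritic cells or primary T cells. Even an affected TCR can give a peptide-specific rise on lymphoblastoid cells, so ordinary peptide mapping still works with low baselines.

When the unloaded baseline is low, stay with dendritic cells and the usual loaded-versus-unloaded comparison. When it is high and blockable, keep a peptide-confirmed TCR and leave that signal's source unassigned. Judge processing by a blockable rise over controls on presenters that stay quiet until loaded. If none stays quiet, leave processing undecided and try another matched donor.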